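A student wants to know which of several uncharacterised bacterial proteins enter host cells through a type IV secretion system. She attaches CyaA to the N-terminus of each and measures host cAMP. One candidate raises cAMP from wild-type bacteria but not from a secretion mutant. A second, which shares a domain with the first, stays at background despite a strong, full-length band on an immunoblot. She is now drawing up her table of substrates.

**1. What should she enter for the second candidate?**

She should enter "inconclusive". The band shows that the fusion is made, but CyaA might still obstruct a signal, folding or chaperone binding. Despite the usual C-terminal location of type IV signals, certain substrates are delivered well only when CyaA follows them. More replicates would reproduce any obstruction.

**2. Does the first candidate's success validate the design for its relative?**

No. Proteins with a common domain can favour opposite reporter positions. The evidence comes from very few proteins, so the frequency is unknown, and she must test this candidate directly.

**3. What experiment should come next, and how is it scored?**

She should build candidate–CyaA with the same promoter and backbone, removing the candidate's stop codon. After confirming expression, she should assay both orientations in wild type and mutant, alongside uninfected, reporter-only and known-substrate controls. Either orientation reproducibly above background, with a clear fall in the mutant, supports delivery. She should never average the two. Two expressed negatives with working controls mean "translocation not detected", with orientations and sampling times stated.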